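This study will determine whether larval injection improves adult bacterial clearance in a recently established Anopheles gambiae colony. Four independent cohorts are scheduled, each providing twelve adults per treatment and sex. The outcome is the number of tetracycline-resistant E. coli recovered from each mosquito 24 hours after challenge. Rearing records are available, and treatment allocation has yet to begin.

The primary contrast will compare live, tetracycline-sensitive E. coli with sterile LB, using tetracycline plates to exclude larval carryover. Heat-killed cells will be secondary, since they may confer no adult protection and alone could conceal a reduction exceeding half. Untreated and undegradable microsphere groups will complete the design. Counts will be modeled by treatment, sex and their interaction, blocking on cohort. Protection from live cells and microspheres, without protection from killed cells, will support the still uncertain hypothesis that stimulation must span metamorphosis. Unchallenged adults will be plated without antibiotic to assess persistence directly.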